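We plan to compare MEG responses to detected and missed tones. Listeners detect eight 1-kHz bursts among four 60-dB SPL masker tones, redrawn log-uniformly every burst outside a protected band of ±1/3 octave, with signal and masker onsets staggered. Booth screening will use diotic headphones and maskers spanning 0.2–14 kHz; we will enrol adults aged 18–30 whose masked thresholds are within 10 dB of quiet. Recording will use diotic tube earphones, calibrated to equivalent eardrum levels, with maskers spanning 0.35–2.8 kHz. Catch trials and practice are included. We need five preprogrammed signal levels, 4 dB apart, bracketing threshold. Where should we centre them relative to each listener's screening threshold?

Our five levels reach only 8 dB either side of centre, so the screening threshold is a useful anchor only if it carries over fairly closely. The change of earphones shouldn't upset it, since both presentations are diotic and eardrum levels are matched. Practice should take care of most early learning, and catch trials will expose guessing. None of those gives us a reason to shift the levels.

The masker is less alike than it looks, though. We keep four tones at 60 dB and the same protected band, but the available range shrinks from about 5.5 octaves to 2.3, which packs the tones more than twice as densely. Take the third of an octave just outside each edge of the protected band. At least one masker lands there on about 40% of screening bursts and about 75% of recording bursts. In the booth, many tones fall several octaves above the signal, where they hardly compete with it.

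Could our selected listeners simply be immune? Staggered onsets and eight repetitions will still help them pick out the steady tone. But being within 10 dB of quiet may just mean they make good use of bursts with no close neighbour, and those become much scarcer. A 60-dB tone near 800 Hz can mask a faint 1-kHz signal in the cochlea, however well someone attends, and nearby tones are also easier to confuse with the target. A rise of 10 dB or more is plausible, probably varying between people. That could put all five levels below threshold and leave us few detected trials to average.

We are fairly confident of the direction, but too unsure of the size to use a fixed offset. We'll add a short adaptive run to the booth visit, after practice, using the 0.35–2.8 kHz masker and the tube earphones. Each listener's levels will then be programmed at that new threshold and at 4 and 8 dB either side of it.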